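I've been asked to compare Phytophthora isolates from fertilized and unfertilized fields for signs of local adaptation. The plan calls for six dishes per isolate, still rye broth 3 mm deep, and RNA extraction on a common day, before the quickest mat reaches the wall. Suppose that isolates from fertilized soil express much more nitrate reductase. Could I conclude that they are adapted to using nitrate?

I'd be calling a difference inherited when I only know that the environments matched at the start. Whenever cells lack one supporting ingredient, their response can look like a fixed property, especially if another sign of health holds up. Mouse B cells briefly denied serum switch less to the antibody IgE for lack of its steroid hormones, while normal IgG1 switching makes the medium look fine. The mechanism differs, but the false comfort is familiar.

My comforting sign would be the advancing colony edge. Faster isolates may have emptied their broth of amino acids, and depleted Phytophthora turns up nitrate reductase. If those happen to come from fertilized fields, I'd be reporting hunger as adaptation. So the conclusion wouldn't follow.

I need to match isolates by the free amino acids remaining, since half can be consumed with only a fifth of the surface covered, and mats gain weight even once none are left. I'll save uninoculated broth, run a depletion curve for each isolate, and schedule harvests for half or more remaining. I'll also freeze and assay broth from each dish, sequencing only those within a preset window. Keeping 40–70% remaining seems reasonable, though that range is untested.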